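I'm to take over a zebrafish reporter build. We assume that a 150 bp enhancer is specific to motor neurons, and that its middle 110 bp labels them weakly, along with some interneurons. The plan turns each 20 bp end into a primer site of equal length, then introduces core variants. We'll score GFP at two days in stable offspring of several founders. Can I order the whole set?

Mosaicism would be the usual objection, but scoring stable offspring deals with it. What bothers me is that we treat sequence that can be cut away as sequence that can be overwritten. Those edits give different neighbours and distances, and a cropped element needn't obey the original's controls.

The weak signal and added interneurons suggest ours doesn't. If the primer sites shut the enhancer off, I could spend months raising fish in which every variant looks dead.

In worms, a core active alone can be silent between replaced flanks, and nobody knows why. I can only suspect it in fish, but our truncation doesn't establish that the ends are spare.

I'll hold the order. First I'll compare the intact element with left, right and double deletions and the corresponding primer-site substitutions, scoring motor neurons and interneurons separately. Any silence needs several marker-positive lines and a second replacement sequence. If the ends matter, I'll keep all 150 bp, put the primer sites outside, and test that parent first.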